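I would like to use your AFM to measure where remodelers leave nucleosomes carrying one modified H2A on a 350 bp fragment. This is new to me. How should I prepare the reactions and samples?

Remodel in solution, confirm the result on a native gel, then image on mica in air. Start with 20 µl containing 50 nM nucleosomes, 100 nM remodeler and 1 mM ATP in 20 mM HEPES pH 7.5, 50 mM KCl and 3 mM MgCl2 at 30 °C. Omit BSA and detergent, which clutter images. Sample from 2 to 120 minutes and image an early point and the plateau, since asymmetric nucleosomes can pass through the center before settling. Include unmodified and no-ATP controls.

Stop with 10 mM EDTA on ice. Just before deposition, dilute to 1 to 2 nM in 10 mM HEPES with 4 mM MgCl2. Put 20 µl on APS-treated or polylysine-coated mica for two minutes, rinse with ultrapure water and dry gently with nitrogen. If particles fall apart, first fix with 0.1% glutaraldehyde for 10 minutes. If bound remodeler obscures them, purify on a glycerol gradient or use less. With less ISWI remodeler than nucleosome, though, particles with one impaired acidic patch may linger at the center overnight or for days and look finished. If that could apply to yours, first follow the dilute reaction on gels for up to about 90 hours, beside excess-enzyme and no-ATP reactions.

Collect 1 µm tapping mode scans at 512 pixels, and measure both DNA arms on about 200 particles per condition, calibrating against naked DNA (about 119 nm).

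The two DNA ends look identical, so biotinylate one and add streptavidin after remodeling. To relate direction to the modified face, also assemble from oriented hexasomes, or you will be averaging two orientations.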